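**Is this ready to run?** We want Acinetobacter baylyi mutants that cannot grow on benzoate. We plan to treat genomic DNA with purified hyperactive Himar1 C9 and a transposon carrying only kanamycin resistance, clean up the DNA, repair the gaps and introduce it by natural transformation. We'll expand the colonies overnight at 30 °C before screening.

**Best answer:** With a powerful activity that must be absent during growth, ask whether it is gone or merely suppressed, because a small remainder can do a lot. Cells with disabled calcium channels can keep producing calcium spikes, probably fed by influx too faint to detect.

For Himar1, trouble requires cells that keep making enzyme alongside the transposon. Such leakage probably explains why Chlamydia carrying replicating C9 donors dies out, and why the milder E137K, under promoter and riboswitch control, is preferred there.

Your cells never receive a transposase gene. Transposition ends in the tube, and no donor has to survive expansion. High activity simply gives you more insertions, so keep C9 and run the plan as written.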